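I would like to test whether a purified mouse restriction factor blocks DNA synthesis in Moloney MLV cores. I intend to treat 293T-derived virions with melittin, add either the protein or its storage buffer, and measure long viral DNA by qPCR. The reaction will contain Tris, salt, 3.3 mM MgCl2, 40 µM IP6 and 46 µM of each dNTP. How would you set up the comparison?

Put 6.7 mM pH-matched ATP or CTP in both arms. Although neither is a DNA precursor, cores in your buffer make hardly any long DNA without millimolar ribonucleotide, so your protein would have almost nothing to block. Keep your 40 µM IP6. GTP, UTP and additional IP6 all stabilize cores, but none is an adequate substitute. Include tubes without dNTPs to establish background. Once the storage buffer control gives long DNA well above that level, titrate the factor and score inhibition against that control.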